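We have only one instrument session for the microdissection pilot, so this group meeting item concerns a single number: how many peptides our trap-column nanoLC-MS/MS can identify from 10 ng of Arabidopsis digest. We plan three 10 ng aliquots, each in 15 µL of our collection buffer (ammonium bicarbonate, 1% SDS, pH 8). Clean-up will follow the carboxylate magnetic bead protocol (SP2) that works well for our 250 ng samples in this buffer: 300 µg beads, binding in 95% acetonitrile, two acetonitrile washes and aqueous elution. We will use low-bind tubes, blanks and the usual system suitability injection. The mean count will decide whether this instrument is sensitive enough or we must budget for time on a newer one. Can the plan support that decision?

Let's follow the 10 ng from the tube to the detector, since the count reflects everything along the way. Three aliquots will give us a reasonable idea of scatter, the blanks will reveal carryover and contamination, and the suitability injection will tell us whether the instrument is running normally. The trap column should cope with the aqueous eluate, too.

Then there's the SDS. Fifteen microliters at 1% is 150 µg, which would be disastrous if injected, but your 250 ng samples show that the beads remove it well enough at that load. What changes now is that we have 25 times less peptide with the same beads, tube surfaces and detergent. Suppose, just for illustration, that the beads and plastic retain 5 ng. That's 2% of your usual sample, which you'd never notice, but half of this one. Low-bind tubes help with the walls, but do nothing about 300 µg of beads. Any residual SDS could also matter more when the peptides are already near the detection limit.

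So what would a low count mean? It could mean that the instrument can't see enough from 10 ng, or that it only received a small, partly suppressed fraction of that. The replicates could agree nicely either way. The blanks contain no peptide to lose, and the suitability standard doesn't test recovery at this input. A high count would settle things favorably, but a low one could have you paying for a newer instrument when the clean-up is what needs fixing. With just one session, you couldn't go back to find out.

We can separate those explanations cheaply by cleaning up the same digest at 250 ng, where you know the protocol works, and injecting one twenty-fifth of the eluate. That should deliver close to 10 ng without the low-input clean-up losses.

As it stands, then, the plan can't support the budget decision. I'd add three of those 10 ng-equivalent injections, freshly diluted and interleaved with your three planned samples. Judge the instrument on the added injections, and read any shortfall in the planned samples as the cost of low-input preparation.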